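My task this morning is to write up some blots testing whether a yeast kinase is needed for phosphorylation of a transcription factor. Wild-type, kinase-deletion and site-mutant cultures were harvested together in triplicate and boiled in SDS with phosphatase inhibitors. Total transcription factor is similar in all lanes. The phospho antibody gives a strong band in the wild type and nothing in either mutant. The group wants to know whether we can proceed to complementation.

I would compare against unheated glass-bead lysates if the protein were visible but its phospho band missing everywhere, since boiling in SDS can sometimes conceal a site. Here, identically boiled wild-type cells give a strong band. This signal evidently survives our extraction, and the site mutant supports its specificity.

I will read the blots normally and report that detectable phosphorylation requires the kinase under these conditions, although its action could be indirect. We can put the kinase gene back and look for the band to return, using the same lysis procedure.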